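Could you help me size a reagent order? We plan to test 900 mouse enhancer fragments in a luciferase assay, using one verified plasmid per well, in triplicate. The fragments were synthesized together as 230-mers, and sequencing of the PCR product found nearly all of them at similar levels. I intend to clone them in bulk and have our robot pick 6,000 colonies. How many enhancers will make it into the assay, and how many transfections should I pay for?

The usual calculation draws 6,000 picks from your PCR read frequencies, but it assumes cloning preserves them. Even equal-length inserts can emerge badly skewed, so that estimate may run tens of percentage points high. Provisionally allow for only half your enhancers. Evidence for that allowance is limited, so measure before ordering.

Obtain far more independent transformants than picks, keeping outgrowth brief. Scrape representative plates carrying many times 6,000 colonies and sequence the plasmids with minimal PCR, reserving sister plates for the robot. This gives each enhancer's frequency, p. Sequence a few dozen single clones to estimate the pure, readable fraction, u, and the error-free fraction, q.

Sum 1 − (1 − u·p·q)^6000 across all 900 enhancers, scoring unseen ones as zero. Multiply by three and add controls to get your transfection count.

If the total disappoints and raising the exponent hardly helps, reclone independently or reorder the absent fragments as a small pool. More robot time will barely recover depleted enhancers. Pick in rounds, checking new finds against the forecast.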